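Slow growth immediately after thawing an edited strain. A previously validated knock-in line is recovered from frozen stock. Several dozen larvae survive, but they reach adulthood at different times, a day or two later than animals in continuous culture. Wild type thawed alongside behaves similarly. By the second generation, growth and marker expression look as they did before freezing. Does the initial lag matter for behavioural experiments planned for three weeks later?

The lag should not matter. Slow, uneven development is normal after thawing, because the survivors are starved young larvae recovering from freezing at different rates. Wild type behaved the same way, and growth and marker expression have returned to normal, so nothing points to a problem with the edit. Several dozen survivors are also plenty to re-establish the line.

Three weeks allows about five or six generations at 20 °C, comfortably beyond the three or so usually allowed for the effects of starvation and other stresses to fade. Keep both strains well fed, uncrowded and free of contamination at the same temperature, transferring several animals every two or three days. A plate that starves shortly before the experiment is more likely to affect behaviour than the thaw is. If that happens, allow another two or three fed generations.

Use the wild type thawed alongside as the control, since it shares the same history. About three days before each assay, synchronise both strains with a timed egg lay of two to four hours, or pick L4s the day before, and test them as young adults on the same batch of plates.

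There is no need to thaw again or repeat the validation. If this was one of the last vials, freeze replacements now while the line is at low passage.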